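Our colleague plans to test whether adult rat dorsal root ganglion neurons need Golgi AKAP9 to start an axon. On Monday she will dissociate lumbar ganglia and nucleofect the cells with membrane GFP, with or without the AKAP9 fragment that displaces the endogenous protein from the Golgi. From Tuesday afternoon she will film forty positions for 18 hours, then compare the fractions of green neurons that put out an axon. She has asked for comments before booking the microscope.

She should change the tool. This fragment reduces long-term viability in these neurons, so even an overnight movie can be lost, and a dying cell can pass for one that cannot initiate.

I recommend CRISPR knockout. She should nucleofect 0.5–1 µg each of a BFP-marked Cas9 construct targeting AKAP9 and membrane GFP, at most 2 µg altogether, with a non-targeting guide in parallel. Sister coverslips stained for AKAP9 and GM130 at 48 hours will test depletion. Since her movie covers the usual start of axons at 24–30 hours, she needs a stain then too. She should score blind among living, initially axonless neurons, tally deaths separately and follow the cells for a day beyond the movie.

Is this sure to work? No. Knockout permits imaging as late as 64 hours after injury, but better survival has not been demonstrated. If losing Golgi AKAP9 is itself harmful, it may merely delay the damage. She should still start there, and report a defect only if survival matches controls and a second guide agrees.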